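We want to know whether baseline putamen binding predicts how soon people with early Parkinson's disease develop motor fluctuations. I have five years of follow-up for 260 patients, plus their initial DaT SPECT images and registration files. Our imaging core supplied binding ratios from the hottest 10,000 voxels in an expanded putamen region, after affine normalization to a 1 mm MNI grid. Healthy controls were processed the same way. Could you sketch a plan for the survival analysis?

Start by remeasuring your predictor, because it currently mixes transporter loss with head size. Striata vary much less than skulls do, scaling at about intracranial volume^0.4. After normalization they are too big in small-headed patients, whose top 10,000 voxels give flattering ratios. That can blur or distort an association with outcome.

1. Recover each scan's volume expansion, DET, as the absolute determinant of the native-to-template affine. Work in millimeters, and make sure DET rises as heads get smaller.
2. Ask the core to extract **round(10,000 × DET^0.6)** hottest voxels from each side, with regions amply larger than that. Recalculate binding as their mean over reference uptake, minus one, and retain the lower side.
3. Test the change in your controls, since it has had little validation across cameras. Binding should track DET less strongly afterward, although the relationship is unlikely to disappear.
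4. Enter the revised ratio as a continuous predictor in a Cox model with your prespecified clinical covariates. Add DET in a sensitivity analysis to see whether leftover size dependence affects the hazard ratio.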